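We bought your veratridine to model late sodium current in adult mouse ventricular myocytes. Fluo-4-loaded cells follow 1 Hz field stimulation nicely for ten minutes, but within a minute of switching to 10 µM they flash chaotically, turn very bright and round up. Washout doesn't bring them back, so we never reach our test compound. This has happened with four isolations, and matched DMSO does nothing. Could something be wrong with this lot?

The lot is probably fine. This looks like calcium overload from too much veratridine: sodium accumulates, sodium/calcium exchange can no longer clear calcium, and the cells hypercontract irreversibly. Micromolar doses suit voltage clamp, where voltage and internal sodium are controlled. In intact, paced mouse myocytes, even a few persistently open channels can add sodium with every beat, and about 20 nM can trigger extra transients within minutes.

I would work through these in order.

1. Lower the concentration. Start near 20 nM for five minutes, using a fresh coverslip for each dose. The window may differ on your rig, so go lower if cells head toward hypercontracture and up in small steps if they stay regular. Choose the lowest dose that sustains extra transients between stimuli, then confirm that cells survive it for your full protocol.

2. Reduce the calcium load. Veratridine preferentially binds open channels, so every beat adds to its effect. If the usable dose range is narrow, pace at 0.5 Hz and use 1 mM bath calcium in all groups, then titrate again.

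3. Check the stock. A dilution error would affect all four isolations if they shared it. At about 674 g/mol, 1 mg in 148 µL DMSO gives 10 mM. Use a 20 µM intermediate, diluted 1:1000 for 20 nM, and keep final DMSO at or below 0.1%.

The dose series is your quickest test and needs only one isolation. A graded, survivable response means you can carry on with this lot. If a freshly prepared solution of a few nanomolar still kills cells within a minute, repeat with clean tubing to exclude carryover, then compare another lot and send us the lot number and traces.

At a survivable dose, you can add your test compound once extra events are steady, then remove it to check that they return. Alternatively, preincubate with it for 10 to 15 minutes, then add veratridine in its continued presence and compare with vehicle-pretreated cells. Preventing overload is much easier than reversing it. Ranolazine at 10 µM is a useful positive control, and time to first extra event gives you an endpoint even in cells that later die. Don't depend on veratridine washout, which can be slow and incomplete.

If veratridine remains too harsh, titrate ATX-II from about 1 to 10 nM. It enhances late current by slowing sodium channel inactivation.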